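When does "switched off" mean zero?

The secreted protein GDF15 matures by being cut. Mutating the cutting site ought to stop this, yet Caco-2 cells still release mature-sized protein, possibly by cutting nearby. Its effects can then be credited to the uncut precursor.

An uninduced plasmid that imports benzoate and joins it to coenzyme A ought to be harmless to E. coli. It can be unclonable, probably because leaky expression and traces of substrate tie up that scarce cofactor.

Both designs assume an absence that nobody has measured.

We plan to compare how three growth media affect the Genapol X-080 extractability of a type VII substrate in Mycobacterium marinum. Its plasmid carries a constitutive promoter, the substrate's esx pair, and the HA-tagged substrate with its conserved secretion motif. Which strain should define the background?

A background strain must really lack the signal, whereas a minimally disabled one may retain plenty.

| Case | Presumed block | What can persist |
|---|---|---|
| GDF15 | Site mutation | Mature-sized protein |
| Benzoate | No inducer | Toxicity |
| Our substrate | Motif mutation | Extractable protein |

Subtracting a motif mutant could therefore erase nearly all the signal. For unknown reasons, changing the motif tyrosine to alanine can stop release into the medium without weakening the extract band.

Delete both esx genes from the plasmid instead, preserving the promoter and the substrate's ribosome-binding site, coding region and tag. In each medium, accept this background only if substrate is plainly present in cells and missing from both extract and supernatant.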